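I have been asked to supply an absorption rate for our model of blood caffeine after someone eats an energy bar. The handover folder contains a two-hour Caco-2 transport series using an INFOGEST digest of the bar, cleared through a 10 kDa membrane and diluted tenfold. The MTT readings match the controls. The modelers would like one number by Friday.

First I need to repeat the transport with a 3 kDa filtrate at 1:10, checking caffeine recovery. A 10 kDa filtrate can loosen the barrier despite normal MTT, and my model would treat any leakage as absorption.

Findings differ between laboratories, so I will check our monolayers by measuring electrical resistance before and after exposure. The treated after/before ratio must reach 80% of the medium-only ratio, and viability must also reach 80% of control. If either falls short, I will dilute further before fitting a rate.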